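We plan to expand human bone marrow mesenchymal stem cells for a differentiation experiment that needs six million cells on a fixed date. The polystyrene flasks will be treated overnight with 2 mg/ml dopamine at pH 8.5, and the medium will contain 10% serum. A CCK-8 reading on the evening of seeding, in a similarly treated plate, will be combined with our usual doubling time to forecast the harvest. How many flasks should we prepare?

Do not forecast from that evening's reading. A heavy layer of polydopamine alone makes these cells grip more firmly but divide more slowly. Their signal exceeds that on bare plastic for about 12 hours and is lower at 24–72 hours, so an early reading and your usual doubling time would overestimate the harvest. Results differ between labs, so base the forecast on your own counts.

1. Coat lightly, working toward 0.1 mg/ml dopamine or half an hour, because this should leave the signal little changed. If you need the heavy layer, graft collagen onto it, which can raise the signal, and test it as its own group. Serum is not a dependable substitute.
2. Seed 96-well plates with your chosen surface, the heavy coating and uncoated plastic together. Use about 2,000 cells per well so that crowding does not hide a difference.
3. Read separate wells at 6, 24 and 72 hours to catch the reversal. Subtract cell-free blanks for each surface, then divide by the uncoated value from the same hour.
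4. Estimate cell number from DNA content, since the harvest depends on cells. Divide blank-corrected signal by that number to get activity per cell.
5. If signal and number both finish low, confirm slower division with EdU and a dead-cell stain. A fall in signal alone points to interference or altered metabolism. If neither falls, the deficit does not apply.
6. Expose the reagent and its colored product to cell-free coatings, and repeat with an ATP assay, to exclude artifacts.
7. If grip matters, measure retention after inverted centrifugation at 900 g for 10–15 minutes, because lighter coatings may lose that benefit.
8. Calculate doubling time in hours as 48 ÷ log₂(count at 72 hours ÷ count at 24 hours), and project the yield per flask up to confluence.

Divide six million by that yield, round up, and prepare that many flasks with the light or collagen-topped coating.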